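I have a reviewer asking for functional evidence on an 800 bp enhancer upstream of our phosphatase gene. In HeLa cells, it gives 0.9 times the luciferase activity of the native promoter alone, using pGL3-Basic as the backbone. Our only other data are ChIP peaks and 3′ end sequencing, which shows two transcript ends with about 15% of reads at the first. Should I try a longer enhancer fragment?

That 15% hints at an inefficient proximal polyadenylation site. Your enhancer might boost cleavage there without boosting transcription, and pGL3's efficient SV40 site would miss this whatever the fragment length. Precedents are few, but checking is straightforward.

Rebuild both plasmids, removing the SV40 site and inserting approximately 100 bp covering the proximal site's processing elements. Run all four at matched molar amounts. Give the reviewer each pair's normalized enhancer response, plus the proximal response divided by the SV40 response, which estimates processing. Add isoform and total mRNA measurements after perturbing the endogenous enhancer, including under activating conditions.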